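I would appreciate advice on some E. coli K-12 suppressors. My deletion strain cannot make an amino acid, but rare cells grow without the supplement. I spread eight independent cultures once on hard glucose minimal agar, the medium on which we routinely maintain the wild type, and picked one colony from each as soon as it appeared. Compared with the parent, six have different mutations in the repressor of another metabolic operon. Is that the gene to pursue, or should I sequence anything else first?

Pursue the repressor. A recurrent gene becomes suspect when the assay also selects improvements in normal cells, as extended passaging or migration through soft agar can. You would then sequence wild type after identical treatment. Your single plating demanded only colony formation on a medium where wild type already grows, so those extra genomes would add little.

Check the other two isolates for large deletions, amplifications or promoter changes affecting the same operon. Then rebuild one repressor allele in the unselected deletion strain and test growth without the supplement before calling it a confirmed suppressor.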